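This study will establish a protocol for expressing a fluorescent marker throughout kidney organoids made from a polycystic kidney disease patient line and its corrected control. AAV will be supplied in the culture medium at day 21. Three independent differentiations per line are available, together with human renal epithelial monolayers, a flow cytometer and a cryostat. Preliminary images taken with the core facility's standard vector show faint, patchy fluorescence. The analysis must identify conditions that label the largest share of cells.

Capsid will be the first factor analysed, with AAV6 as the lead candidate and AAV2 as comparator. AAV6 is expected to reach the great majority of monolayer cells and AAV2 only a small minority, so optimising dose or incubation around a default vector could miss the largest available gain.

Both capsids will carry an identical cassette and be dosed at 100,000 vector genomes per cell, using counts from sibling cultures. Organoids will remain intact and in suspension. The primary outcome will be the percentage of live singlets that are fluorescent at 72 hours, with thresholds set on untransduced samples. We will report the difference between capsids within each differentiation, separately for each line.

Monolayers will show whether a difference persists without a tissue barrier. We will investigate penetration only if a capsid labels monolayers well but misses organoid cores. Cryosections stained with LTL and anti-PODXL will assess depth and coverage of proximal tubules and podocytes.

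Because prior evidence is sparse, monolayer percentages will not be assumed for organoids. The final dose will be the lowest that gives adequate coverage without lowering viability or raising injury markers.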